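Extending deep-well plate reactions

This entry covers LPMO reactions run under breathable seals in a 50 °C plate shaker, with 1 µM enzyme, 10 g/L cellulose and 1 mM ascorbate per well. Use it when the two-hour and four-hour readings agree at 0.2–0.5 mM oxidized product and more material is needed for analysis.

1. Give one replicate well only 1 µM fresh copper-loaded enzyme, because reductant and cellulose can outlast the original LPMO.
2. Give another enzyme plus 1 mM ascorbate, and leave a third untouched as the baseline. Extra ascorbate can reduce yield, probably through peroxide damage.
3. Compare dilution-corrected product gains after about 20 hours. Replenish ascorbate only if it beats enzyme alone, since a restart by itself proves no need for it.
4. Recheck for each enzyme and round, because the evidence covers few enzymes and reductant eventually runs out.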